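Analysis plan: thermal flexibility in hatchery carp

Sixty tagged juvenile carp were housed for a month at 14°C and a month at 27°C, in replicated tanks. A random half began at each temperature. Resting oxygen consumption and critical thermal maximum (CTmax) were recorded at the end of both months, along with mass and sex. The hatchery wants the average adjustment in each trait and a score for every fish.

The usual analysis pools both sequences, trusting order effects to cancel. They cannot cancel if only warm history lingers. Earlier warmth and heat testing can leave cold CTmax roughly a degree high and cold metabolism low, shrinking the apparent CTmax response and exaggerating the metabolic one. Pooling retains half of that error. The evidence is limited to killifish, so we will check for it in carp.

1. We will fit `trait ~ temperature * order + log(mass) + sex + (1 | fish)`, adding tank effects and logging oxygen consumption. Period is omitted because it duplicates the interaction.
2. We will report the difference between sequences at 14°C and again at 27°C, with confidence intervals.
3. A difference confined to 14°C will suggest warm carryover, although time effects remain possible. The average adjustment will then come from first-month records only.
4. Scores will be warm minus cold for CTmax and log2(warm/cold) for mass-corrected metabolism. Fish will be ranked within their own sequence.

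Future cohorts intended for ranking will all begin cold.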